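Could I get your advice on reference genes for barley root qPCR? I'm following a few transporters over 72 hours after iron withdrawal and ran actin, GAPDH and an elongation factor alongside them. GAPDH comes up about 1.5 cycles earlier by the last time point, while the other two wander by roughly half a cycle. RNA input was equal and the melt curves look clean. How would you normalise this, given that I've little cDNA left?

I'd normalise to the geometric mean of actin and the elongation factor and leave GAPDH out, which costs you no more cDNA. A shift of 1.5 cycles is nearly threefold, and glycolysis is known to respond to iron deficiency in roots, so that is probably real induction. Including it would understate any rise in your transporters.

For each sample, average the actin and elongation factor Cq values and subtract that from the transporter Cq. This is equivalent to using the geometric mean when efficiencies are near 100%. Otherwise, use efficiency-corrected quantities, which LinRegPCR can estimate from your existing raw curves. Express the results relative to iron-fed roots from the same time point if you have them, or time zero if not, and do the statistics on the delta Cq values.

Half a cycle of wander is ordinary, but plot both references against time, along with the difference between them. If there is no trend, you're fine. If one drifts steadily, calculate the results with each separately and check that the conclusions hold. Don't rely on geNorm to choose between them, as it cannot rank the final pair. Severalfold induction will survive this much variation, whereas I'd be cautious about changes of around 1.5-fold.

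I'd only spend the remaining cDNA if an important conclusion depends on which reference you use. In that case, add one from a different functional class, such as ADP-ribosylation factor or a ubiquitin-conjugating enzyme, testing the primers on other cDNA first. Abundant references usually tolerate a further fivefold dilution, which costs about 2.3 cycles. When you write up, state that GAPDH was excluded and why.

Check your harvest times too. Phytosiderophore release in barley follows a strong daily rhythm, and related transcripts can vary with it, so without matched controls, the 24, 48 and 72 hour samples are your safest comparisons with time zero.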